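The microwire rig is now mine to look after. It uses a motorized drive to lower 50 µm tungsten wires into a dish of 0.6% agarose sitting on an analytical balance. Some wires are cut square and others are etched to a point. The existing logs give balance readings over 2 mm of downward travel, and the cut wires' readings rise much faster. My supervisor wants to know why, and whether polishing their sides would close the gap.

Polishing assumes that the sides supply the resistance, but the balance adds up everything the wire does to the gel. A square end may be opening conical cracks and packing gel beneath it, while a point runs a straight crack. That difference can change the slope by a factor of tens or more. Friction can be large as well, and these logs cannot separate the two.

1. I will start with the geometry. The cut wire meets the gel across its whole 50 µm face, so I expect cones. Straight cracks from the etched wire are only a guess for now.
2. I will run both to full depth, checking that the balance responds quickly enough and has plenty of spare range. Each milligram corresponds to 0.00981 mN.
3. I will fit Ki before puncture and Ke afterward for every run, then take φ = Ke/Ki. Straight cracks should fall below about 0.3, although friction can push them higher. I will classify runs before averaging and mark any midway changes.
4. The deciding step is to film through the side of a clear container, using DiI at 2 mg/mL in ethanol to reveal the cracks. The stain arrives a few seconds late. I will also compare tip depth with drive travel, expecting close agreement for straight cracks and a large shortfall for cones.
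5. I will keep logging during retraction. A reading well below baseline means the wire is lifting the gel through friction or adhesion. If I try lubricant, I will film that too, in case the mode changes.

I will hold speed fixed, because slower insertion can lower conical-mode force. Cones with little pull on retraction would argue for sharpening, while a strong pull would justify surface treatment.

The evidence for tungsten is preliminary, the cutoff comes from polyimide, and results across labs are mixed. I need to check all of this against our footage.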